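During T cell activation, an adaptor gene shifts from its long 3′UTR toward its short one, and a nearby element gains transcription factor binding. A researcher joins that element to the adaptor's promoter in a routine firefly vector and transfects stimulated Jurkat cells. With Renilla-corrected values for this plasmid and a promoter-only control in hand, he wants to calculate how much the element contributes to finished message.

Count transcripts through two stages. Imagine that 100 are started and a weak polyadenylation site processes 20. An enhancer that doubles cleavage efficiency yields 40 finished messages from the same 100 starts. Give those transcripts the SV40 site found in routine vectors, and nearly 100 are finished either way. The doubling disappears.

It follows that SV40 constructs count starts, while weak-site constructs count starts multiplied by the chance of completion. He needs both, each with and without the element, all using the adaptor promoter. For the weak-site pair, he should swap out SV40 for roughly 100 base pairs encompassing the proximal site.

Dividing proximal signal by the matching SV40 signal recovers the chance of completion, here 0.2 without the element and 0.4 with it. Their ratio is the processing effect. He should also compare the two proximal signals directly to establish that output increased.

These numbers are illustrative, and few real cases are known. At the native gene, extra short messages may simply replace long ones, so he should delete the element and follow both isoforms and total mRNA through activation.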